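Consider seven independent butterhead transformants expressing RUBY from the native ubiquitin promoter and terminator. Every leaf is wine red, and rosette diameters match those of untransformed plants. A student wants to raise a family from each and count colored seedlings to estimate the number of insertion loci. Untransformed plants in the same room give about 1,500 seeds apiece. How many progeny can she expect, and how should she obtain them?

A seed requires both a working ovule and working pollen. Write yield as S = N × f × p, where N is normal yield, f is relative female function and p is relative pollination success.

Predicting 1,500 assumes that f and p both equal one, yet neither rosette size nor yellow pollen measures them. Uniformly red RUBY lettuce tends to self only 0–50 seeds, which puts f × p at about 0.03 or less.

If p is the main limitation, replacing the pollen should help. Limited evidence supports this, and she can check by comparing crossed and selfed heads. She should therefore stagger wild-type sowings, wipe their pollen onto the red plants' stigmas from first bloom, and gather the tagged heads two weeks later. Each head holds few ovules, so hand crossing gives tens of seeds per line.

A gamete lacks all k unlinked insertions with probability (1/2)^k. The colored fraction is therefore 1 − (1/2)^k after crossing and 1 − (1/4)^k after selfing. About 40–50 crossed seedlings separate one locus (50%) from two (75%).

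Larger families call for weaker expression, using the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.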